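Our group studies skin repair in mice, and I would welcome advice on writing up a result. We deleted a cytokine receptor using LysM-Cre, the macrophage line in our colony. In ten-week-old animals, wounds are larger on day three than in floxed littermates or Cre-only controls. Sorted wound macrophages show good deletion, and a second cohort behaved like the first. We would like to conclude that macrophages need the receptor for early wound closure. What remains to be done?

You need to establish which cells in a day-three wound have undergone recombination. LysM-Cre also acts in neutrophils and some monocytes, both of which enter early wounds. Your sorting confirms that macrophages were hit but says nothing about those other cells. A second cohort repeats the same ambiguity because it uses the same Cre.

1. Cross the line to a Cre-dependent fluorescent reporter, preferably a nuclear one, since crowded immune cells are hard to separate by outline.
2. Match the age, housing and wound procedure, and collect tissue on day three. Image sections spanning the whole wound, and score neighboring skin separately. Blood or spleen cannot substitute for the wound.
3. With the reporter hidden, classify cells by independent markers and morphology. For example, use Ly6G for neutrophils, and F4/80 with Ly6C to help distinguish macrophages from monocytes. Keep a category for other cells, and check that your totals resemble those of your usual wounds.
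4. Calculate coverage for each type by dividing its labeled cells by all cells of that type. Calculate specificity by dividing labeled macrophages by all labeled cells. Excellent macrophage coverage can coexist with poor specificity.
5. Put every substantially labeled type into the conclusion. You might write, "Early closure requires the receptor in LysM-Cre-targeted cells, which in these wounds include macrophages, monocytes and neutrophils."
6. To go further, repeat the deletion with lines that separate those populations, after counting their labeled cells in the same way. A delay that persists when neutrophils are spared supports a requirement in the monocyte and macrophage lineage.

Floxed loci differ in how readily they recombine, so also check receptor deletion in any additional labeled population. Even confirmed deletion only makes that population a candidate. If a general myeloid requirement is enough for your paper, you can claim that without separating the types.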